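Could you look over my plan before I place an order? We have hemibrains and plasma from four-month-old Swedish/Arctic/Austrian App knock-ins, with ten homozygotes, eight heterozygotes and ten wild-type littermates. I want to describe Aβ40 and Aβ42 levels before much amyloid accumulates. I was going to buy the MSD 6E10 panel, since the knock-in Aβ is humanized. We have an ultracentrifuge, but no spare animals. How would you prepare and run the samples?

I would change the order to the 4G8 panel, or ideally add it. The epitope map argues for 6E10, because Arctic alters the stretch that 4G8 recognizes. However, binding can survive a substitution, and 4G8 appears to be the more sensitive kit in young homozygous brain. It also detects mouse Aβ, which you need for your wild types. The sensitivity advantage is poorly documented and of unknown size, so test it before committing the cohort.

1. Homogenize the tissue in Tris-buffered saline and spin at 100,000 g for one hour. Save the supernatant as the soluble fraction.
2. Extract the pellet for three hours in 5 M guanidine.
3. Make a small homozygote pool of each fraction and of plasma. Give both kits identical aliquots, since comparing their calibrators will not show how they handle tissue.
4. Titrate from undiluted soluble extract, 1:20 guanidine extract and 1:4 plasma.
5. Put the same guanidine concentration in the corresponding standards. At 1:20, that is 250 mM.
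6. Find the greatest dilution at which each kit still quantifies the pool with acceptable linearity and spike recovery. Do this once for Aβ40 and again for Aβ42, and let it decide your kit for the homozygotes. Comparisons that include mouse Aβ will need 4G8 regardless.
7. Run the individual animals at the chosen dilutions, and report Aβ42/Aβ40 beside the concentrations.
8. For absolute comparisons across genotypes, calibrate with synthetic humanized Arctic and mouse peptides as appropriate.

Please take that last step seriously. If your knock-ins seem to have less Aβ40 than the wild types, either altered cleavage or weaker antibody binding could be responsible. Under-reading cancels in the ratio when it affects both peptides equally. Your heterozygotes contain a mixture of mouse and mutant Aβ, so it may not cancel there, and you should interpret them separately.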